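Can a result quadruple while the thing measured stays put? Urine metabolites are often divided by osmolality, a measure of how concentrated the urine is. If drinking cuts osmolality to a quarter, an unchanging background signal becomes a fourfold rise.

A related trap affects drugs that hold topoisomerase enzymes on broken DNA. Potency is the dose giving half of each enzyme's maximum breakage, so a resistant variant whose maximum has collapsed can still look sensitive. Both calculations hide a change in their reference.

**Exercise.**

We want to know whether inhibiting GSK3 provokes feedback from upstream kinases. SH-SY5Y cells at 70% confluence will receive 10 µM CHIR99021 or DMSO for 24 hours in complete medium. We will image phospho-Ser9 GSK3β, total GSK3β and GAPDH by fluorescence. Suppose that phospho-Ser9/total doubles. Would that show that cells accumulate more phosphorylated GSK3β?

**Solution.** Only a quotient is offered, and treatment can reach both its parts; a loss below the line then reads as a gain above it. Total GSK3β stands where osmolality and maximum breakage stood. If it halved while the phospho band held steady, the ratio would double, and we might chase feedback that doesn't exist. Unlike a background signal, however, the phospho band is worth keeping.

Under these conditions CHIR99021 reduces the amount of GSK3β as well as its activity, so don't expect the total to match vehicle or adjust loading until it does. Divide each GSK3β band by GAPDH, express each relative to vehicle, and report both with the ratio. Claim accumulation only if phospho-Ser9/GAPDH rises. If it stays flat, report the same amount of phosphoprotein in a smaller pool.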